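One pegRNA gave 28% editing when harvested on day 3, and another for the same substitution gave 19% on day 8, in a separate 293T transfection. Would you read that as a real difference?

No, not from those two numbers. The pegRNA, harvest day and transfection all changed together, and transfection efficiency alone can turn 28% into 19%. Timing could also explain it. Editing can rise after day 3, but in unselected cultures, especially after PEI, even a harmless edit can decline, probably because the cells that took up the most reagent and DNA die or lag behind their neighbours. An edit that impairs growth would add to the loss.

If the choice matters, one side-by-side experiment should settle it:

1. Transfect both pegRNAs in triplicate using the same cells, editor master mix and nicking guide, if any. For a 24-well plate at about 60% confluence, 750 ng editor and 250 ng pegRNA plasmid is a reasonable start. Prepare both pegRNA plasmids the same way.
2. Include an untreated well and a little GFP plasmid in each transfection to check delivery.
3. Harvest half of each well on day 3 and carry the rest to day 8, which separates timing from pegRNA performance.
4. Measure precise edits and indels by amplicon sequencing with the same primers. Sanger deconvolution is adequate for a large gap, but unreliable for a few percentage points.
5. Repeat on two more days, and believe the difference if the same pegRNA wins each time, on matching harvest days, by more than the scatter between wells.

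If they tie, take the one with fewer byproducts. If you just need edited cells, either is workable, but recheck the 28% pool after passaging before counting on that yield.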